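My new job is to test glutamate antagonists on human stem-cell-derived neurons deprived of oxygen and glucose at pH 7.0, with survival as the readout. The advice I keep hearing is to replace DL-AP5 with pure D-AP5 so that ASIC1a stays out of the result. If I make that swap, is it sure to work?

No, it fixes only the drug's own effect. L-AP5 enlarges ASIC1a currents in transfected cells and D-AP5 doesn't, but glutamate still directly potentiates the channel, including the human form. In deprived mouse cortical cultures at pH 7.0, even D-AP5 combined with NBQX and LY341495 worsens ASIC1a-dependent death. I should allow for that in human neurons, so failed rescue won't clear glutamate. I'll use 50 µM D-AP5, match final pH within 0.02 units, and run antagonist and vehicle wells both with and without the ASIC1a inhibitor PcTX-1 at 100 ng/ml.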